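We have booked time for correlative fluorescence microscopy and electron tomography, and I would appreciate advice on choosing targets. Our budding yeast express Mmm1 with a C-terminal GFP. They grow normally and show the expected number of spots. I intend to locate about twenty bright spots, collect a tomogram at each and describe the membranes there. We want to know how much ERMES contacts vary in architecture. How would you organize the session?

Targeting by GFP alone could lead you to describe ER with no mitochondrion beside it as a new kind of ERMES site. Around a quarter of cells expressing C-terminally tagged Mmm1 contain foci that are remote from mitochondria and have no detectable partner subunits. Mmm1 is held in the ER and can cluster there while growth and spot numbers seem ordinary. With only twenty tomograms, each target's identity matters.

First, and above all, build a strain with the C-terminal tag on chromosomal Mdm12 or Mdm34, together with a contrasting mitochondrial matrix label.

Second, inspect it live before your booking. Take two-colour stacks spanning each cell in 0.2–0.3 µm increments. Five or six foci is a reasonable expectation in glucose. If you see far fewer, look at network shape, spot intensity and protein levels before assuming tethers are missing.

Third, fix your acceptance rule in advance. A target must lie on or next to the matrix signal in an individual optical plane. Allow a small offset for its surface position, which you can calibrate using foci that contain two tagged subunits.

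Fourth, check that both signals survive sample preparation, and apply the rule to each candidate before collecting its tomogram. Do not rely on picking the brightest spots, as brightness is not known to separate contacts from strays.

Fifth, if the schedule ties you to Mmm1, introduce the matrix label and, if possible, a second tagged subunit, then vet every target. State what share of foci you rejected and what share of cells had them. Measure both in intact cells, because a thin section can omit a neighbouring mitochondrion. The one-quarter estimate has narrow support, and it does not establish that untagged Mmm1 behaves this way.

Finally, describe anything selected from green fluorescence alone as an Mmm1 focus until the tomogram shows both organelles. Fluorescence proximity does not demonstrate a physical bridge or lipid transport, and your survey will omit contacts formed by other tethers.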